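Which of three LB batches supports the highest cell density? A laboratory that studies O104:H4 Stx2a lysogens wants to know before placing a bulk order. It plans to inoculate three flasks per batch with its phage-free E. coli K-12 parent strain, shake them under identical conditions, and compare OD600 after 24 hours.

An overnight reading comes about in two stages. The culture climbs to a maximum, P, and may afterwards lose an amount, L, leaving a final value F = P − L. The difference between two batches is therefore the difference in P minus the difference in L. Ranking by F gives the ranking by yield whenever L is small.

For some K-12 lysogens carrying the outbreak phage or one much like it, L is large in LB. They divide at the normal rate, yet finish some 70–90% below the parent, so their yield has to be judged from a time course.

Every flask here, however, contains the phage-free parent, which does not undergo that collapse. Thus F is approximately P, and one reading answers the question.

Dilute each sample into the linear range, subtract a matching blank made from its own batch, and multiply by the dilution factor. Average the three flasks per batch. Order the batch with the highest mean, or the cheapest if the differences lie within replicate scatter.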